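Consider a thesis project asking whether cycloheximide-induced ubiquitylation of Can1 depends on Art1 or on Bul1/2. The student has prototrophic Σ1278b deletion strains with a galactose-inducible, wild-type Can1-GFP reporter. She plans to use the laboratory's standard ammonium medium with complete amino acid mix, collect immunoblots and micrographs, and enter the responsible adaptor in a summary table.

The amino acid mix must go. Its arginine triggers mainly Art1-dependent endocytosis, and its lysine and histidine may expose the Art1 recognition site. An effect of the supplements could thus be credited to the drug. Ammonium should stay, because without these substrates it gives a cycloheximide response that requires Bul1/2 and is independent of Art1. Replacing it with proline could obscure that requirement, since the scant evidence there points to neither being needed.

A suitable minimal medium contains 10 mM ammonium sulfate and 2–3% galactose at pH 6.1. The student should grow the parent, art1Δ, bul1Δ bul2Δ and the triple deletion in it at 29 °C. After an hour with 3% glucose, she adds 50 µg/mL cycloheximide, reserving untreated portions. She blots for ubiquitin conjugates at 30 minutes and takes micrographs at three hours.

Loss of Bul1/2 blocks the induced ubiquitylation and vacuolar delivery, whereas loss of Art1 permits both. Her table should give the adaptor in one column and "ammonium, without arginine, lysine or histidine" in the next.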